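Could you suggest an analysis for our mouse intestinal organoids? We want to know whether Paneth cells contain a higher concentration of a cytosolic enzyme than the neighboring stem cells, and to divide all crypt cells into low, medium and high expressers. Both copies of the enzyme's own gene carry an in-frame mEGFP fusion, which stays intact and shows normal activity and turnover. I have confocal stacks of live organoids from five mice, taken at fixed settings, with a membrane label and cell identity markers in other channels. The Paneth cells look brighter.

The usual approach is to standardize imaging and read brighter cells as having more protein. Its flaw appears when the signal comes from an antibody. Fixation or binding partners may hide an epitope more in one cell type than another, so even a specific antibody can put cells in the wrong order. Such a ranking needs confirmation with a second, independent antibody.

Your signal, however, comes from mEGFP fused to the endogenous enzyme in living cells. Each enzyme molecule is made with its own tag, and no antibody has to reach an epitope. Unlike a Cre reporter driven by a separate promoter, the fusion follows the protein itself. Go ahead with the ordinary analysis.

1. Exclude stacks with saturated pixels and correct for uneven illumination. Compare cells at similar depths, because signal fades deeper in the organoid.

2. Outline and classify cells using the membrane and identity channels, so that green brightness does not decide which cells get measured. Restrict the masks to cytosol, leaving out nuclei and Paneth granules.

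3. Measure mean green intensity in each mask and subtract background, estimated from the same cell type in untagged organoids at the same settings. Use the mean because you are asking about concentration, and summed intensity also grows with cell size.

4. Within each crypt, calculate log2(median Paneth intensity/median stem cell intensity). A value of one corresponds to a twofold difference.

5. Average those values for each mouse, then report the overall mean and confidence interval with the five mice as replicates.

6. Divide each cell's intensity by its crypt's median, split each mouse's cells into thirds, and tabulate these groups by cell type.

If the interval in step 5 lies above zero, report that Paneth cells have a higher cytosolic concentration of the tagged enzyme. You do not need to add any staining.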